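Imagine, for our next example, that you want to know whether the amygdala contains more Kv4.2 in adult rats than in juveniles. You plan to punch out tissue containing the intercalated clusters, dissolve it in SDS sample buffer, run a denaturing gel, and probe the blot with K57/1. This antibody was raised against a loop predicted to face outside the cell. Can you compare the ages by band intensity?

You can. K57/1 does spring a surprise under the electron microscope: in aldehyde-fixed rodent intercalated neurons, it labels the membrane's cytoplasmic side. There, you examine both sides and count the inner label if knockout abolishes it and an antibody to another Kv4.2 region matches it.

But your sample is dissolved in SDS. With the membrane gone, there is no inside or outside to misjudge. So read the blot normally. Measure the Kv4.2 band within the linear range, normalize to total protein, and compare the ages.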